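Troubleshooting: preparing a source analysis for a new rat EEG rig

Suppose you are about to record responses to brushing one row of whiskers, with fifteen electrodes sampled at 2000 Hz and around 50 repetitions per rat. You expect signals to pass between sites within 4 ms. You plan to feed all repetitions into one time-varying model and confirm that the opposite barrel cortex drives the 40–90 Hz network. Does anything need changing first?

**What to expect.** A General Linear Kalman Filter fitted jointly at this rate, with constants around 0.02, won't pick out barrel cortex from the next strongest source. Fit statistics can look excellent regardless.

**What to change.** Give each repetition its own fit, with eight lags and both constants at 0.02. Compute squared partial directed coherence for each, average, and check latency against physiology, since these fits adapt slowly. When timing is essential, antialias and downsample to 500 Hz, then fit jointly with two lags and constants of 0.02–0.05.

**Is this sure to work?** Both remedies are established for finding the driver in this kind of recording, although a new rig deserves a check. Bootstrap barrel cortex's outflow lead over the runner-up across rats, and require a 95% interval above zero. That confirms the driver stands out, without excluding false connections.

Rescuing the full-rate joint fit with constants near 0.001 is only a first thing to try. It is unproven, can miss brief connections and must be rechecked. Set up the rig's pipeline with single-trial fits.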